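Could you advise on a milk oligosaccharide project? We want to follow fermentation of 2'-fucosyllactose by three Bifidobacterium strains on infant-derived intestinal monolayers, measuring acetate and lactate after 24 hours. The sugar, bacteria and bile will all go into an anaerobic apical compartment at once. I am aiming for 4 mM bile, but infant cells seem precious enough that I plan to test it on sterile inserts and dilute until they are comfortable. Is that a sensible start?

Bile and commensals can each ruin a low-oxygen duodenal monolayer that survives both together, the bacteria possibly easing the cells' stress. Your sterile test could therefore reject a usable dose. Whether infant cells with bifidobacteria share that protection needs checking, so run 0 and 4 mM bile, with and without bacteria, in triplicate on one plate under your assay's oxygen conditions. Read live/dead staining and Lucifer Yellow permeability at 24 hours. If the combined wells match those with neither, keep 4 mM even if both single additions fail. Otherwise, titrate bile with the bifidobacteria present.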